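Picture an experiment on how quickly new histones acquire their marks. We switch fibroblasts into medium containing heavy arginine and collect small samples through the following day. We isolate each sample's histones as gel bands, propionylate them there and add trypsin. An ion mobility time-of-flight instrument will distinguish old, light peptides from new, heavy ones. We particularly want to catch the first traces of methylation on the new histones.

The usual move is to cap the peptides with 1% phenyl isocyanate, or PIC, for an hour, as we would a solution digest. But peptides taken from a gel are only partly labeled that way. You might object that heavy and light forms suffer equally. They do, but a ratio needs two measurable peaks, and our early heavy peak is already tiny. Divert some of it into an unlabeled form, and methylation may seem to begin later than it does.

Could we just leave the tubes longer? Don't bank on it. The working recipe raises the dose fivefold as well. Keep formic acid out of the extraction, and get your peptides into 10 µl of buffer at pH 8.5. At the fume hood, add 3 µl of newly made 5% PIC, by volume, in acetonitrile. Give it 90 minutes at 37 °C.

Those numbers reflect one group's experience, and why gel extracts need more is unsettled. So try spare bands first, let the search treat PIC as variable, and see how much unlabeled signal survives.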